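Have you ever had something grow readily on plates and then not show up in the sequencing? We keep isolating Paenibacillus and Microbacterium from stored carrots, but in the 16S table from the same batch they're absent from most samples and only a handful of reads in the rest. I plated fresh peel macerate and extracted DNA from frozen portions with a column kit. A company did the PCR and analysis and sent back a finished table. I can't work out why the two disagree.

This is a common mismatch, and most likely both genera are present but rare. They grow readily on ordinary media, so they can dominate plates while making up little of the DNA. I'd check these in order.

1. Plating may be magnifying a minority. Compare their colony counts per gram with total bacterial load, ideally from qPCR that avoids plant DNA. Ten thousand cells among a hundred million would give only two reads in 20,000.
2. Carrot DNA may have swamped the run. Ask the company for raw reads, primer details and the unfiltered table. If plastids and mitochondria dominate, repeat with PNA clamps, or use 799F and 1193R and gel purify the bacterial band. Success varies between plants, so sequence a few extracts first. If carrot reads stay high, add blocking oligos with 3′ C3 spacers to the first PCR to suppress whichever organelles remain, checking that the bacterial share rises without losing taxa.
3. Your kit may not have opened them. Paenibacillus spores and Microbacterium walls resist gentle lysis, so this becomes my top suspect if you didn't bead beat. Re-extract a few portions with 0.1 mm beads for two or three 45 second bursts.
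4. The analysis may have hidden them. Look for reads assigned only to Paenibacillaceae or Microbacteriaceae. Sanger sequence your isolates' 16S, then search the raw reads for matches and check the primer sites.

The most telling bench test is to spike peel with counted cells of both isolates, including spores, and extract with and without beads. Measure recovery by genus-specific qPCR, which is also your fallback for tracking them if they're simply rare.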